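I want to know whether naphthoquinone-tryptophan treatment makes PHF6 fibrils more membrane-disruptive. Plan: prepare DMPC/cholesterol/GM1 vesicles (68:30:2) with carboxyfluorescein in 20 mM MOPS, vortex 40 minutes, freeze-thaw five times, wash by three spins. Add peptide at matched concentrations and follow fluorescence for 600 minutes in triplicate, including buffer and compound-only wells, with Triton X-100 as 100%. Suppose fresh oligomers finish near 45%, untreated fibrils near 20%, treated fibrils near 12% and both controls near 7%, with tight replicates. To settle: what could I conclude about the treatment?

I picture a vesicle being vortexed, frozen and thawed. It ruptures and reseals, which is how it loads dye, and the spins remove what stays outside. It then waits ten hours, with 30% cholesterol tightening its bilayer and smoothing out DMPC's leaky phase transition. Could it be spent before the peptide acts? It would have to lose much of its dye, yet the buffer wells finish at only 7%, and oligomers drive release to 45%. It is still loaded and responsive, and that small background is shared by every well.

Once released, the dye meets a coloured quinone that could dim it. Turning 20% into 12% would take about 40% attenuation, which should also pull the compound-only wells down to about 4%. They match buffer, so I doubt that explains the result.

Subtracting background and rescaling to Triton, I get roughly 41% release for oligomers, 14% for untreated fibrils and 5% for treated fibrils. I would conclude that treatment does not make PHF6 fibrils more disruptive to these vesicles, and in fact reduces the leakage they cause by about 60%. There is no sign that it liberates damaging oligomer-like material, although this speaks to model membranes rather than toxicity in cells.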